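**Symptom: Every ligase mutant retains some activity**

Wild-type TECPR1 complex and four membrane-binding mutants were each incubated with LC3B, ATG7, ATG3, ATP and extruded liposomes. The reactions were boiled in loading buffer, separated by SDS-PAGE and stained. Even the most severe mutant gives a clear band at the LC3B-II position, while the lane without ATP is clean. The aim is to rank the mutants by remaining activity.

Spin down the liposomes from fresh reactions before adding loading buffer, using about 180,000 × g for 30 minutes. ATG7 and ATP produce soluble AMPylated LC3B, which can share the LC3B-II position and make dead mutants look active.

Run equal proportions of pellet and supernatant. Rank the mutants by the fast pellet band divided by total LC3B across both lanes.

Add a reaction lacking ATG3, which permits AMPylation but prevents lipidation, so its fast band should remain soluble. Your clean lane offers no reassurance, because neither product forms without ATP.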